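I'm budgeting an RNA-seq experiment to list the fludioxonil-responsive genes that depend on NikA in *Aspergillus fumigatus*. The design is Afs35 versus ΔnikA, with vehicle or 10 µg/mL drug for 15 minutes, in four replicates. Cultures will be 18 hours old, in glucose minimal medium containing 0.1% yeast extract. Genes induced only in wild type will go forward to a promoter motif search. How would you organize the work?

Choose the dose before you pay for libraries. At 10 µg/mL, your mutant will still induce *catA*, *dprA* and *dprB*, though incompletely. Your filter could therefore discard them, even though their induction at 0.1 and 1 µg/mL needs NikA, and the motif search would inherit that error.

1. Run a qPCR pilot on those genes in both strains, with vehicle and 0.1, 1 and 10 µg/mL. Add harvests after 15 minutes to reveal any lagging mutant response.

2. If the series needs moving, try roughly 1, 10 and 100 times the wild-type IC90. That dose, which inhibits growth by 90%, is about 0.1 µg/mL on plates. Take this as a provisional guide, since neither the multiples nor the transfer to liquid is assured.

3. Blot matching samples for phospho-SakA, and compare both readouts with each strain's vehicle and with untreated wild type. Expect high resting phosphorylation in ΔnikA without raised levels of these transcripts. Check resistance in a separate growth assay, as it won't tell you whether genes are induced.

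4. Read the pilot. If the mutant is silent everywhere while wild type responds, your present dose will do. If the strains match right down to where both stop responding, those responses don't require NikA. Most likely, the mutant will respond only at 10 µg/mL, and you should choose a lower dose with clear wild-type induction.

5. Sequence both strains with vehicle and the chosen dose. Test the strain-by-treatment interaction, which is the wild-type log fold change minus the mutant's. Other genes need not share the three markers' thresholds, so state the dose and time with your list.

6. If funds allow, sequence 10 µg/mL as a separate comparison. That response remains unexplained and shouldn't be written off as an artifact.

Provided the pilot behaves as expected, build your motif-search list from the 1 µg/mL comparison.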